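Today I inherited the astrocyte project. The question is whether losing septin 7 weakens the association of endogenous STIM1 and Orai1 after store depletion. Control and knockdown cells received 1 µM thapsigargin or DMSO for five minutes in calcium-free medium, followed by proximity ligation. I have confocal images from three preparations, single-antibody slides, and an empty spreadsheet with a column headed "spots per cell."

That column may not be enough. Depletion packs these proteins into junctions, and the spots can become bigger, more numerous, or both. If ours only grow, counting would hide the response and any loss of it. Whether counts rise varies between labs for reasons nobody has tested, so I need to find out here.

My first job is to compare count, area and intensity in control astrocytes with and without thapsigargin. I will commit to the most reproducible separator while the knockdown files are still closed.

After confirming matched amplification times and no saturation, I will draw cell outlines without the ligation channel and subtract background. Each preparation gets one threshold from its single-antibody slides, checked against resting spots. In Analyze Particles I will filter out only tiny noise, since splitting or rejecting large objects would erase growth. Mean area is total positive area divided by count, and is undefined for empty cells.

Then I can compare depletion responses between groups across preparations. I also want area and intensity to agree, the result to survive small threshold shifts, and calcium entry to support it.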